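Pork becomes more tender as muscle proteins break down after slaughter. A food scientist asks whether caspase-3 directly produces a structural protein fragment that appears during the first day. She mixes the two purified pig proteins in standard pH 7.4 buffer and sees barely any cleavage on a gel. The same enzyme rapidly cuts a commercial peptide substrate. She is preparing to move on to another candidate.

Question 1. Does the peptide control justify dropping caspase-3?

Answer. No, it shows only that the enzyme is active. Muscle falls from about pH 7 to about 5.6 after slaughter, and acidity can change cleavage differently for different substrates. Caspase-8, for instance, cuts gasdermin E poorly in standard buffer but much better at pH 6.5. It uses Asp270, as caspase-3 does, and seems to bypass that enzyme in acidified cells.

Question 2. What should she run before trying more enzyme?

Answer. She should cover the meat's range, using MES and HEPES buffer at pH 7.4, 7.0, 6.5, 6.0 and 5.6. At each value, she incubates 2 µM protein with and without 100 nM enzyme and compares the fraction cut at 0, 30 and 120 minutes. An inhibitor and a cleavage-site mutant should each remove any true product.

Question 3. Should she assume that acid will help?

Answer. She should not, because the gasdermin evidence is slim and concerns one pair. If cleavage stays weak throughout, she can raise the dose and report the range tested.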